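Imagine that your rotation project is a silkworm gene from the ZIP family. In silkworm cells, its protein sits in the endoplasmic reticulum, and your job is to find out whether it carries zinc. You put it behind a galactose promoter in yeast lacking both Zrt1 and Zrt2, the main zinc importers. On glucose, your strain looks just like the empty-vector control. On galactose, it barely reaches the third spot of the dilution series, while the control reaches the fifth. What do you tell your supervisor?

Say that the question is still open. You will be tempted to say that the protein is toxic, or that the ER has run dry, because surely these cells cannot have too much zinc. Apparently they can. This kind of ZIP empties zinc into the cytosol, and the sickness may be the sign that it works.

So take zinc away. Spot both strains on galactose, with and without 20 micromolar TPEN, and come down in dose if the control struggles. Why TPEN? It gets inside the cell, while EDTA mostly ties up zinc outside. Now compare the gaps, but be careful, because hurting the control shrinks the gap too. Your transporter strain must actually grow better than it did without TPEN. If it does, you have support for cytosolic excess, since depriving a zinc-poor cell should not make a foreign protein easier to bear.

Why not just add zinc? Because making sick yeast sicker might only mean that you have stacked two stresses. Run it as a supporting plate, at 3 millimolar zinc chloride, since less may show nothing. Worsening fits with TPEN rescue and does not require a protein at the cell surface. Improvement points toward ER depletion. If neither treatment matters, you still don't know.

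Next, examine both pools in induced cells against the vector. A ZRT1 promoter driving luciferase should dim as cytosolic zinc rises. Alkaline phosphatase, your proxy for secretory zinc, should drop too. Follow p-nitrophenyl phosphate hydrolysis at 405 nanometers with equal lysate protein. Notice that the lumen can lose zinc without that loss limiting growth.

Rescue alone earns the words "consistent with zinc transport into the cytosol," and the other results add confidence. This reasoning rests on indirect evidence from a single transporter, and TPEN grabs other metals, so try zinc add-back and a transport-dead mutant. Your plates cannot locate the protein or explain toxicity in a silkworm. And for a plasma membrane ZIP, you would simply use low-zinc complementation.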